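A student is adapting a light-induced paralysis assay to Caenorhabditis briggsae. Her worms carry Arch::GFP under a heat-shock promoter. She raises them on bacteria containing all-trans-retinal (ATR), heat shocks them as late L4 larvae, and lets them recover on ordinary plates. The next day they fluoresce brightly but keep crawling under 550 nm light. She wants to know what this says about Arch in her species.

A hasty reading would blame the species, although this schedule would also fail in C. elegans. To see why, start from the fact that only Arch bound to ATR pumps:

Working Arch = accumulated Arch × fraction loaded.

GFP reports only the first factor. The second depends on free ATR being available while the protein exists.

Set induction at time zero. In C. elegans, Arch needs about 12 hours to become fully effective. Free ATR seems to become insufficient about 6 hours after withdrawal, so withdrawal at time w supplies it until roughly w + 6 hours. Here w is zero, and the supply fails while activity is barely beginning. The product stays too small to cause paralysis.

Feeding must therefore overlap with accumulated protein. She should let the worms recover in darkness on bacteria containing 500 µM ATR and test at 12–24 hours. Alternatively, she can load existing Arch by feeding ATR for at least 3 hours. Loaded Arch keeps working for at least a day.

These times rest on limited behavioral evidence in C. elegans, so she should recheck them in C. briggsae with continuous-ATR and never-ATR groups.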